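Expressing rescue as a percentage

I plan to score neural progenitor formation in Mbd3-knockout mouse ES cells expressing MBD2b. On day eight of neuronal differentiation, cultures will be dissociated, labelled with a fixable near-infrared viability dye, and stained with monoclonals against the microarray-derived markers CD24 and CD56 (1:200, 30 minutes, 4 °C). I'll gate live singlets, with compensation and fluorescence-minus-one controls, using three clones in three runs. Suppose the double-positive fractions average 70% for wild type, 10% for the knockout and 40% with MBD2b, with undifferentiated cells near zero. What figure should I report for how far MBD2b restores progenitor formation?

Rescue is the share of the lost progenitor formation that the construct restores, so the knockout sets the bottom of the scale and wild type sets the top. Losing MBD3 lowers the double-positive fraction from 70% to 10%, a deficit of 60 percentage points. MBD2b raises it from 10% to 40%, recovering 30 of those points. Simply dividing 40 by 70 would give 57%, but that credits MBD2b with progenitors the knockout makes anyway.

Since the markers came from a microarray, it is reasonable to ask whether they count the right cells. For the figure to mislead, a substantial share of double-positive cells would have to be non-neural, and disproportionately so in one line. Neither marker is exclusive to neural cells, but CD24 and CD56 (NCAM) are both established surface proteins of the neural lineage, and you are requiring them together in a directed neuronal differentiation. Your controls also behave as they should at the protein level: undifferentiated cells are near zero, wild-type cultures are mostly positive, and the differentiation-defective knockout is low. That is good reason to use this gate as a progenitor readout, and the same gate applies to every line. The viability dye, singlet gating and fluorescence-minus-one controls deal with the usual technical sources of false double positives.

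Calculate rescue for each clone against the wild-type and knockout values from the same run, average across runs, and show the spread among the three clones alongside the raw fractions. With your averages, the calculation is (40 − 10)/(70 − 10) × 100, so report that MBD2b gives 50% rescue of CD24/CD56 double-positive neural progenitor formation at day eight.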